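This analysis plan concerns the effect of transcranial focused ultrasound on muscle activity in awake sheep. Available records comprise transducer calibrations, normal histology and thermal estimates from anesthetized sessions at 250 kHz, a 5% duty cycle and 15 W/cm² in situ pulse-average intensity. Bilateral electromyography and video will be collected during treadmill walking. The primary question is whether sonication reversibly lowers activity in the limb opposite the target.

Intensity will be fixed individually before recording, because doses that are uneventful under anesthesia may make most awake sheep move abruptly, obscuring suppression. Each animal will receive ten-second tests at decreasing intensities until it shows no reaction. We provisionally expect about 5 W/cm², although supporting evidence is slight and the tests will govern.

Final intensities will be reported and matched in off-target controls. After video screening, percentage change from baseline in rectified amplitude will be compared in 30-second segments across randomized on-target, off-target and no-ultrasound sessions to verify suppression at those doses.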